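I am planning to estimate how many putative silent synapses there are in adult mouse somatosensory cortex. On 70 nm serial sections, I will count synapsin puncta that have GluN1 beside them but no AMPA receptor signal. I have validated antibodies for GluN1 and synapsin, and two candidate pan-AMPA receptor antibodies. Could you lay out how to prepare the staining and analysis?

Before calling any synapse silent, titrate the AMPA receptor antibodies against the number of synapses they detect per volume. Every AMPA-positive synapse you miss can become a false silent one. Good colocalization will not protect you: in mouse cortex, some validated glutamate receptor antibodies retain their synaptic fraction through about 100-fold dilution while detecting only a half to an eighth as many synapses.

Give each candidate a series of 1:25, 1:125 and 1:625, with an antibody-free ribbon and unchanging synapsin and imaging conditions. Do the same for GluN1, since losses there would pull your estimate down. Do not assume that 1:125 is strong enough, as nearly half the detections can be gone by then.

To score, derive foreground probabilities from each channel's own mean and standard deviation, pair puncta within 0.6 × 0.6 µm, and apply a 0.9 cutoff to the resulting map. To compare the candidates, begin by requiring 0.2 × 0.2 µm puncta on two successive, well-aligned sections. Revisit that requirement for the silent count, because a small receptor cluster may occupy a single section.

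Next, displace synapsin by a few micrometres and rescore for chance pairing. You want a fraction well clear of chance, steady to within about 15 percentage points, and few synapses when antibody is left out. Where that holds, use the least antibody that keeps density intact. Where it does not, extend the titration and retain only stains that convincingly exceed both controls.

Discard a candidate whose density is far above 1 excitatory synapse per µm³. Prefer the one with the higher fraction, using titrated density if they are nearly level, and verify it by eye and on knockout tissue.

Then stain the experimental ribbons at the chosen dilutions, and report GluN1-positive synapses without detectable AMPA receptor as your putative silent population.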